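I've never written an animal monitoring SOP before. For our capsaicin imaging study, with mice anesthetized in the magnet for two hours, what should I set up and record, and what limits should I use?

Build the SOP around one page listing normal ranges, corrective actions and stopping rules, agreed with your veterinarian and matched to your approved protocol. Set up a respiratory pillow, rectal probe, MR-compatible pulse oximeter and feedback warming, and apply eye ointment.

Assuming isoflurane, induce at 3 to 4% and maintain at 1 to 2% in oxygen-enriched air. Aim for 36.5 to 37.5 °C rectal, 80 to 120 breaths per minute, a heart rate of 450 to 600 and saturation of at least 95%.

Keep skin touching the bed below about 39 °C. Floor heating alone can make it painfully hot despite normal rectal readings, which might alter capsaicin responses. Measure between belly and bed, over the pipes, with a fiber-optic probe calibrated in the magnet. If it's too hot, warm the surrounding air toward 36 °C so the bed can run cooler.

Record animal ID, weight, drugs, and induction and recovery times. Watch continuously, logging vital signs, isoflurane and skin contact temperature every 5 to 10 minutes. Take a stable baseline before capsaicin and note its dose, route and time, since it can change breathing, heart rate and temperature.

If breathing falls below 60, reduce the isoflurane. If the mouse moves, pause and check depth. Remove it immediately for gasping or apnea, or if saturation below 90% or rectal temperature outside 35 to 38.5 °C doesn't promptly correct.

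Give about 0.3 to 0.5 mL of warm subcutaneous saline, watch it somewhere warm until walking, and recheck weight and the capsaicin site next day. Specify rescue analgesia and humane endpoints, and rehearse getting a mouse out of the bore quickly.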